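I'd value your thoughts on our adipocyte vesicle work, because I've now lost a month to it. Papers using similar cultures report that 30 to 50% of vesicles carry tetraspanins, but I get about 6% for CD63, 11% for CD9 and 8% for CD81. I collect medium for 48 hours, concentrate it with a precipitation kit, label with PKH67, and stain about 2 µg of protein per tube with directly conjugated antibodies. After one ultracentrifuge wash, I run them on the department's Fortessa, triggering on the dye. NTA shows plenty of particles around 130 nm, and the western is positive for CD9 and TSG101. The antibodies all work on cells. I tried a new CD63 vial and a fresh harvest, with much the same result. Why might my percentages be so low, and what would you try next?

Most likely, many of your dye-triggered events aren't vesicles.

1. PKH67 forms particles that pellet with EVs. Run dye alone through the whole protocol, and if counts are high, switch to CFSE with SEC cleanup.
2. Precipitation collects lipoproteins and other lipid material that PKH67 labels. Process unconditioned medium as a blank, collect serum-free, discard the floating fat and use SEC instead.
3. A Fortessa misses vesicles carrying only a few antibodies, so published percentages may not be comparable. Use titrated PE conjugates and try all three together.

Run both blanks first, alongside your usual prep and an SEC prep from the same harvest. If CD63 still lags, try fewer vesicles or a larger staining volume at the same antibody concentration, since crowded reactions can undercount it. If the blanks are quiet and none of this helps, borrow a dedicated small-particle cytometer, or use bead capture for relative comparisons. Your percentages may simply be this instrument's limit.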